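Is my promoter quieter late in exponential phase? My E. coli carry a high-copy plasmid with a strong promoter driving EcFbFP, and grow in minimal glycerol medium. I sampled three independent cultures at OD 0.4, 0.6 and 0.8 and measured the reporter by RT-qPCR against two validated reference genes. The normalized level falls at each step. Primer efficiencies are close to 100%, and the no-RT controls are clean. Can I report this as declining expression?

Yes, you can. That combination of construct and medium causes trouble when promoter activity is inferred from fluorescence/OD. Highly expressed EcFbFP can give a dwindling signal under constant transcription, in part because the protein is degraded and perhaps because new molecules lack flavin. Both act after translation. You measured RNA, so neither enters your numbers, and there is no reason to rebuild with another reporter.

Use ordinary relative quantification. For each sample, calculate ΔCq as the reporter Cq minus the mean Cq of the two references. Subtract the same culture's ΔCq at OD 0.4 to obtain ΔΔCq, and express relative abundance as 2^(−ΔΔCq). Average technical replicates first, then do the statistics on ΔCq values, treating the three samples from each culture as repeated measurements.

Show all three cultures and state that the transcript declines over this interval. As with any RT-qPCR result, abundance reflects transcription, RNA turnover and gene dosage together, so "declining expression" is the right wording.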